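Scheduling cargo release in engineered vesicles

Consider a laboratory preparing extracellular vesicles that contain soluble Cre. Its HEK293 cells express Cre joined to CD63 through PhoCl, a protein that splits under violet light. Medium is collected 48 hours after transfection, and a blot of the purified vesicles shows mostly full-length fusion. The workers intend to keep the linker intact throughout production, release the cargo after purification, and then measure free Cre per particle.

Postponing release fails when an NS3 protease linker is held in check with asunaprevir. Cleavage does not resume appreciably in the washed vesicles, so those are best produced without the drug. Here, however, the linker is cut by light, which passes through the vesicle membrane, and no protease has to recover from inhibition.

The planned order is therefore right, and intact fusion is the expected starting material. Shield the cultures from violet light, purify the vesicles, and illuminate them near 405 nm. Choose the exposure by blotting equal particle numbers beside an unlit sample.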